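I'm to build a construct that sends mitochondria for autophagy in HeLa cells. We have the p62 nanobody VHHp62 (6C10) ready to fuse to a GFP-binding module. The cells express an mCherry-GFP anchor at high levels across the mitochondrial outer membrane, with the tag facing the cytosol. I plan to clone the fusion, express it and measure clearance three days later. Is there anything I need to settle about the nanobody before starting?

The thing to remember about this nanobody is that it breaks up p62 oligomers, although its UBA epitope lies far from the PB1 assembly domain. Degraders built from it can fail on soluble cargo, probably for that reason, though it also blocks ubiquitin binding. If my target were floating in the cytosol, I'd first try another binder. If it were sparse on the membrane, I'd need to test that particular target, since the required density isn't established.

My anchor, however, is abundant and sits on the mitochondrial surface. The organelle supplies a scaffold that partly substitutes for p62 oligomerization, and degraders using this nanobody can clear such cargo. A size exclusion run wouldn't change my choice, so I have no reason to hold up the cloning for one.

I'll score red-only puncta and protein loss at 72 h, comparing against the GFP-binding module alone. I'll use p62 and ATG5 knockouts to confirm that clearance takes the intended route. I'm going ahead with the nanobody we have.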